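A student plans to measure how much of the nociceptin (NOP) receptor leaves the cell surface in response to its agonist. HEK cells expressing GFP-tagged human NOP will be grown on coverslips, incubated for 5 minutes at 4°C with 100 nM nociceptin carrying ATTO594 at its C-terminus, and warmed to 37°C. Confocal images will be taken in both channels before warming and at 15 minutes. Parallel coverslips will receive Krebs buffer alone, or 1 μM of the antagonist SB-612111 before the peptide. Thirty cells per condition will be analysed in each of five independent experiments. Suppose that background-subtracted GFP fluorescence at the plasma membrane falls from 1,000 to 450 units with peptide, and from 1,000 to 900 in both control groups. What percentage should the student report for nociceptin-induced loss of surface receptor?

Reading membrane GFP as receptor number is a method built around unlabelled agonists, and it assumes that each surface receptor stays equally bright. Your ligand could break that assumption, because ATTO594 can accept energy from GFP and dim it without the receptor moving. However, with the usual cytoplasmic tag, the two sit on opposite sides of the membrane, roughly 6 to 9 nm apart, where transfer should be modest. Your baseline is also taken with peptide already bound, so only a change in quenching would matter. If the starting values are raw intensities, their agreement across groups suggests there is little quenching anyway. Even an extra 10% as more peptide bound on warming would only move the true loss from 50% to about 44%.

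The method also assumes that the ligand behaves like the natural agonist, and a bulky dye could alter that. Nociceptin activates its receptor through its N-terminal residues, though, so the C-terminus is the sensible place for a label. With native affinity around or below 1 nM, even a tenfold loss would leave 100 nM close to saturating. The large response, abolished by SB-612111, shows that the conjugate is an effective agonist at NOP. Exact equivalence to unlabelled peptide would need a direct comparison, but nothing here suggests a large difference.

Both controls fall by 10%, which covers bleaching, the effect of warming on GFP and any basal trafficking. These act roughly in proportion to the signal, so the treated cells would have read 900 without agonist action.

The student should report about 50% loss of surface receptor at 15 minutes, calculated as 100 × (1 − 450/900), in response to 100 nM nociceptin-ATTO594. The raw 55% includes the control decline, while 45% expresses the extra drop against the original baseline. Calculate the corrected value within each experiment and average the five.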